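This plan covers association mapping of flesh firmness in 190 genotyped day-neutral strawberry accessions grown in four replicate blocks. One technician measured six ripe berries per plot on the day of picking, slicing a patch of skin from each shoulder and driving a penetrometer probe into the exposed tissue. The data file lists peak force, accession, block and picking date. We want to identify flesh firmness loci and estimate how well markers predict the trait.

Strawberry skin and flesh are under partly different genetic control, so it matters which tissue a firmness reading reflects. When an instrument gently compresses an intact berry, it may mix both with size and turgor, and genetic signal can be lost. In that case, separate nine-point hand scores for skin and flesh should be the primary traits. Here the skin was removed and the probe entered the flesh, directly measuring the tissue of interest. We will use peak force as the phenotype, with no added hand scoring.

We will fit force = accession + picking date + block + error to plot means, treating accession as fixed and checking the random date and block terms with likelihood ratio tests. A single operator requires no assessor term. Adjusted means, weighted by replication, will enter an association model that accounts for kinship and population structure.

We will report broad-sense heritability and the correlation of genomic predictions with held-out means across 100 random 80:20 splits. If many loci contribute, selection will rely on genomic prediction.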